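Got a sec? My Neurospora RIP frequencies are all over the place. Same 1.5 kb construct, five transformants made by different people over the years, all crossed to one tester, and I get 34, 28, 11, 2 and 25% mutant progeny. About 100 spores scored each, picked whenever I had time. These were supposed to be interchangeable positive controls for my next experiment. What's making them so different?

Most likely the five aren't genetically equivalent, with spore timing adding noise. Unless the construct was targeted, each has its own insertion site and copy arrangement. With 100 spores, your higher values carry a 95% margin of about nine points, so 34, 28 and 25 are indistinguishable. Only the 11 and 2 need explaining.

- The insertions may differ. Closely linked repeats undergo RIP much more efficiently than unlinked ones, truncated copies are poor targets, and extra copies can change how often the gene you score is hit. A Southern blot or long reads will show this, and the fix is to keep only strains with a verified structure.
- Collection time may differ. Early spores show much less RIP than late ones, so your picking schedule could produce a severalfold spread. What matters is when they were shot, so replace the lids on fixed days.
- The low strains may be heterokaryons, or may have lost the insert. Untransformed nuclei go through the cross without a duplication and dilute the result. Purify through microconidia or three rounds of single-colony isolation.
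- Some stocks may have been crossed already. An insert that has been heavily mutated by RIP is a weaker trigger, so sequence it and return to the original transformant if necessary.

The quickest check is PCR for the insert in about 24 existing progeny from each low strain. Well under half carrying it suggests a mixed stock. Then cross all five on the same day, three plates each at 25°C, and collect spores shot around days 2 to 4 and 10 to 12 after shooting begins. Let them ripen for a week, score about 200 per strain per window, and record germination in case mutants are being lost. If the numbers converge, it was timing. If the ranking holds, it's the strains. Should the 2% strain stay low with a sound insert, check its background and rid sequence: the mapping strain Mauriceville (FGSC 2225) is a natural rid mutant and does little RIP even with a proficient tester.

For your next experiment, you only need one control, so verify and freeze the 34% or 28% strain. If you need several interchangeable ones, remake them by targeting his-3 or csr-1 in one Oak Ridge host.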